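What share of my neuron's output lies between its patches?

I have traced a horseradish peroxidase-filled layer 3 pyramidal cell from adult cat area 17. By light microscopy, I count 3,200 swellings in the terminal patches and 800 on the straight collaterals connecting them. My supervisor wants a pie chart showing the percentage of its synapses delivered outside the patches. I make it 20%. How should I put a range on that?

Multiply the 800 collateral swellings by 0.55 before calculating either the percentage or its range. On these connecting stretches, only about half the swellings are synaptic, while the remainder contain mitochondria but no vesicles. Within patches, almost all are synaptic, so the 3,200 can stand. Because the error falls on one slice of your pie, taking a ratio does not cancel it.

You get 440 synapses between patches and 3,640 altogether, making the share about 12%. Notice that the total drops by less than a tenth, while the slice you care about shrinks substantially.

For the range, evaluate 800p / (3,200 + 800p) at p = 0.4 and p = 0.7, which gives about 9% to 15%. Say in the caption that the factor is borrowed from limited evidence and that the real uncertainty could be larger. Give your size cutoff too, because including more tiny swellings probably changes p. If you have access to serial electron microscopy, check a representative selection for vesicles and postsynaptic densities, keeping the nonsynaptic ones in your denominator.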